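Dear student,

A cytometrist would naturally expect a high-affinity antibody to find every copy of its receptor. But Siglec-1, a receptor on immune cells, holds on to neighbouring sugars, and these can keep even a tightly binding antibody away. Clipping them off with an enzyme brightens the stain and imitates increased expression.

Biochemists meet something similar when identifying lipid-anchored proteins by their movement into detergent. Aggregated copies partly stay behind, probably with their lipid buried. Guanidine unfolds them, but spoils the subsequent enzyme test unless removed. In both cases, an inaccessible feature goes uncounted, and exposing it brings a complication of its own.

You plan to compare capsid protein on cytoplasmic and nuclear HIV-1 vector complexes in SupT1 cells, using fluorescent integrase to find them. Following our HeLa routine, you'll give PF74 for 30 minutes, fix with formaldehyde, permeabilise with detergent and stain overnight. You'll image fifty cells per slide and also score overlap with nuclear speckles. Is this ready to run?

The host protein CPSF6 shields nuclear capsids much as the sugars shield Siglec-1, and PF74 is your means of stripping it. What no analogy would tell you is that this leaves staining inefficient in SupT1 cells. Beside bright cytoplasmic particles, your nuclear complexes would seem to have uncoated. And like guanidine, PF74 compromises a second measurement, since it can move complexes out of speckles and open capsids. You can't assume that washing undoes those changes.

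Please revise the plan. Either PF74 or methanol is enough in HeLa-derived cells, but SupT1 cells need both. Start at 15 µM PF74 for 2 hours, fix, wash, and extract with ice-cold methanol for 10 minutes. Pilot neither, each and both, as you should for any new cell type, and settle on the shortest effective pulse. Labs differ over whether the drug makes nuclear spots vanish, so compare counts with a DMSO control. Score speckle overlap, and any capsid integrity or DNA exposure, in cells that never receive PF74.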